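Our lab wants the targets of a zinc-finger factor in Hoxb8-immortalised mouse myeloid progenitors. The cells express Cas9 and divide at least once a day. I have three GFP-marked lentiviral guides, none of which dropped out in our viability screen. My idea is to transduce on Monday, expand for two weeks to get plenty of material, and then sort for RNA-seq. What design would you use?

Sort and lyse on the first Friday, which is day 4. For an essential factor I would say Wednesday. Hundreds of genes can shift during days 3–5 and look normal again from around day 7, perhaps because intact cells win out or mutants adjust. Neither a GFP gate nor your viability screen protects against that, so a blank result at two weeks would settle nothing.

You can skip the expansion, since eight replicates of a few hundred cells per guide will do. Collect non-targeting and safe-locus cutting controls alongside. Many green cells will still make working protein, which shrinks fold changes, so call hits at FDR below 0.1 and absolute log2 fold change above 0.2.

Not every lab finds that responses fade, so test your line by also sampling days 2, 3, 5 and 7. Follow frameshifts throughout, along with the GFP fraction normalised to cells lacking Cas9. Then repeat independently on the first day when the three guides agree, ahead of any dropout. Treat the resulting genes as candidates, since some may respond indirectly.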